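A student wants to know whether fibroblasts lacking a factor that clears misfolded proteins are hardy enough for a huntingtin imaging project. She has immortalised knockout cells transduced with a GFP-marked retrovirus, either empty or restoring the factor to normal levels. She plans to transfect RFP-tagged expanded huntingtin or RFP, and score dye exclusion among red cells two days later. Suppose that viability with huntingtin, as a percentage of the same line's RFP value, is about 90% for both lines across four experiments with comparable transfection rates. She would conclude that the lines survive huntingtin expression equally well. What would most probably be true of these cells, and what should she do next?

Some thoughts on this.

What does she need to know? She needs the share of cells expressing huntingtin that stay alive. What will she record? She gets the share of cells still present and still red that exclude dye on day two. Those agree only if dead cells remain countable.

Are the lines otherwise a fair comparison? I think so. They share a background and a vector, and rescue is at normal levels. Is RFP an equally harmless baseline in both, though? She is assuming so. Yet the knockouts clear misfolded protein poorly, already make GFP, and are being asked to overproduce another foreign protein. RFP alone could well kill them while sparing the rescued cells.

What would she see then? Knockouts at 45% with huntingtin and 50% with RFP score 90%. So do rescued cells at 81% and 90%. She would call a fragile line hardy and build her project on it. I think that is the likelier situation, although these ratios cannot establish it.

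What should she do next? She should give each line wells with transfection reagent but no DNA, scored without the red gate, and express both RFP and huntingtin viability against those. Collecting the floating cells will limit the loss of corpses. If RFP stays near baseline in both lines, her comparison stands. If it falls only in the knockouts, expression itself is harming them, and the matching ratios hid both their fragility and its rescue.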